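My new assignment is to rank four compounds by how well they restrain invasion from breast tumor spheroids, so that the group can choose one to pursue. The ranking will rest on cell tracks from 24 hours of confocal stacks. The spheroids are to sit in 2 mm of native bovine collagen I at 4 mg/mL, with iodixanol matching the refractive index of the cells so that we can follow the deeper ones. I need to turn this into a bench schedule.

The ranking only means something if the cells have a matrix to invade, so the order of addition matters most. Index matching takes about 22% w/v iodixanol, while a mere 3% leaves neutralized collagen liquid after the customary half hour at 37°C. That is established for this collagen without cells in neutral PBS, and I expect it in my mixture too. Spheroids sinking through unset collagen would give me tracks unrelated to invasion. I will not count on longer warming to rescue them.

First, I will neutralize the collagen on ice at 1x salt and add spheroids in medium free of iodixanol. The initial batch will be expendable.

Second, I will cast the gels and hold them at 37°C for 30–60 minutes, until they have set.

Third, I will prepare isotonic iodixanol medium. The estimate n = 1.335 + 0.0016 × percent iodixanol gives about 1.370 at 22%, and I will use the refractometer to land between 1.37 and 1.375.

Fourth, I will overlay the set gels and change the overlay two or three times. I should budget around four hours for 2 mm to equilibrate, although 1 mm would need only about one.

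Fifth, I will tilt soaked and untreated gels side by side throughout 24 hours. Soaking might disturb fibrils that have already formed, and a matrix that gave way overnight could distort the ranking. The soaked gel has to hold as well as its partner.

Sixth, I will check viability and spreading, because cells impaired by the bath could make a compound look effective.

Light-driven covalent crosslinking would be workable if I needed iodixanol present during setting, but that resin is mostly gelatin, and our question concerns native collagen. I will book the spare gels first and start the compound plates once they pass, keeping iodixanol in every imaging bath.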